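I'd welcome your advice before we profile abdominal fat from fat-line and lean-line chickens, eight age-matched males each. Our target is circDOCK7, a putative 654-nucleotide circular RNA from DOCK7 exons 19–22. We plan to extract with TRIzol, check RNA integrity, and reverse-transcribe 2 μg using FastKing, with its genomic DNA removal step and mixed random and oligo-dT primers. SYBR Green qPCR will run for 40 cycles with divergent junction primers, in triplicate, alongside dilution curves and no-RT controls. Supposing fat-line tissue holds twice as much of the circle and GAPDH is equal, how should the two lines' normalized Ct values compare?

Divergent primers point away from each other on ordinary DOCK7 mRNA, so they give a product only when the end of exon 22 is joined to the start of exon 19. The random primers in your mix will copy the circle despite its lack of a poly(A) tail. During qPCR, that junction product roughly doubles each cycle, so twice the starting template reaches threshold one cycle sooner.

Since the circle is still putative, it is fair to ask whether a genomic duplication or a trans-spliced linear RNA could supply the same junction. Rearranged DNA would have to survive both TRIzol extraction and the removal step, and would then show up in your no-RT controls. A linear RNA would escape those controls, but it would need to be abundant to matter. Even at a tenth of the lean-line circle level in both lines, it would only shrink a twofold difference to about 1.9-fold. Back-splicing is much the commoner source of such junctions, and nothing you describe suggests a duplication of these exons. Proving circularity is a separate experiment, and this possibility doesn't alter the prediction for the case you pose.

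The fat line's normalized Ct, calculated as circDOCK7 Ct minus GAPDH Ct, should therefore be about one cycle lower. For example, if GAPDH is 18 in both lines and the circle is 27 in lean birds, expect about 26 in fat birds. The ΔCt values are then 9 and 8, giving a ΔΔCt of −1 and a twofold ratio.

Your dilution curves will refine that slightly, since at 90% efficiency the gap would be about 1.08 cycles. Average the triplicates for each bird, then compare the eight ΔCt values per line. Individual birds may overlap, but the group means should sit about one cycle apart.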